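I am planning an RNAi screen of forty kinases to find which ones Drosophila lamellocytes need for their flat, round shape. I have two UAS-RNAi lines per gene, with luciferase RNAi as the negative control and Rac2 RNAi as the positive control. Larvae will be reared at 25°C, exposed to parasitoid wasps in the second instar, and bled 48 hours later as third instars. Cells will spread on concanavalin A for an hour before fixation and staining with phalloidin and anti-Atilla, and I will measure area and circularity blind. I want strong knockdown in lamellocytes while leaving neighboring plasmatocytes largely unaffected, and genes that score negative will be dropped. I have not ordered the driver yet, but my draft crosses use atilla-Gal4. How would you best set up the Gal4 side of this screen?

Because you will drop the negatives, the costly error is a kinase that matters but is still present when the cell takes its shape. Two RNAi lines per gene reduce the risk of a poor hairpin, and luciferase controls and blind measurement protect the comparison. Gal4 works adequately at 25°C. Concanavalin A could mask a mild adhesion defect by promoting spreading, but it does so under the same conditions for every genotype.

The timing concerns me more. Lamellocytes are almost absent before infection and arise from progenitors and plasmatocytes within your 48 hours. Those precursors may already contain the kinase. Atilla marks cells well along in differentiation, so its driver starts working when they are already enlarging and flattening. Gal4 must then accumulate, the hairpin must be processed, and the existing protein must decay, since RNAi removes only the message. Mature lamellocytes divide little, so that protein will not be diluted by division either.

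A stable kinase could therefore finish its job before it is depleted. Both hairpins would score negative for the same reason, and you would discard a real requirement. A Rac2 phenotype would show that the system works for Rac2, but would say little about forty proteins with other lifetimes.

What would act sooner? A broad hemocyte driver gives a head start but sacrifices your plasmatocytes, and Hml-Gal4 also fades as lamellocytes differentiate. MSNF9-Gal4 also waits for differentiation, so it shares the delay. A progenitor driver would start early enough, provided it stayed on afterward, and the label alone cannot tell you which ones do. Limited experimental evidence indicates that Tep4-Gal4, usually listed as a progenitor driver, is also active in lamellocytes. It drives reporters more strongly there than atilla-Gal4, and it can deplete a protein from lamellocytes while neighboring plasmatocytes keep theirs. The early start should also give inherited kinase longer to decay, though that benefit is less well established.

I would order Tep4-Gal4 and use it for all eighty lines and both controls at 25°C. Depletion will still vary by target, so before dropping a negative, stain for the kinase where an antibody exists and look for loss in lamellocytes with signal remaining in plasmatocytes. Negatives you cannot verify should be recorded as provisional. If a cross yields few lamellocytes, the progenitors may need that kinase, and I would retest it with a later driver before interpreting its shape.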